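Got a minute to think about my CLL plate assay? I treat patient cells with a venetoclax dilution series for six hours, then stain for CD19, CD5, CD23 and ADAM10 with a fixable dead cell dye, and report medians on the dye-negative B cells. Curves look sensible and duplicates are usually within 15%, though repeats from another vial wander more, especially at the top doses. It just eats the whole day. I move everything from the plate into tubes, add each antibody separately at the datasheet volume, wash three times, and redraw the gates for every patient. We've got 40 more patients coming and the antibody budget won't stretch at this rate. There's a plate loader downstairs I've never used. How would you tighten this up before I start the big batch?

I'd titrate the antibodies first, then keep everything in a 96-well U-bottom plate. Try five twofold dilutions from the datasheet amount in 50 µL at your usual cell number. A quarter is often enough, but keep ADAM10 and CD23 near saturation because you report medians. Buy one lot of each.

Wash in PBS, stain with the dead cell dye, then add one antibody master mix for 20 to 30 minutes at 4°C. Wash twice with 200 µL, spinning at 400 g for four minutes. Get trained on the loader and check mixing and carryover. If it disappoints, transfer to tubes only for acquisition. Use one gating template, adjusted only on each patient's DMSO control.

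The top doses probably wander because few cells survive, and dye-negative cells include early apoptotic ones whose markers are changing. Standardise thawing and resting, record starting viability, and only report medians from at least a few hundred cells. I'd also add annexin V, in calcium-containing buffer, and read promptly, or use a fixable caspase probe if plates must wait. Take your medians from the non-apoptotic cells.

Check your ADAM10 clone before ordering. 11G2 can almost stop staining apoptotic T cells, probably because exposed phosphatidylserine draws its epitope against the membrane. If CLL cells do likewise, apoptosis alone could produce a sensible-looking curve. To measure ADAM10 on apoptotic cells too, use an antibody to another epitope, validated by surface biotinylation.

Before the batch, compare old and new methods on three patients, splitting one thaw each, and look for agreement within your usual 15% using equivalent gates. Keep the duplicates, and include an aliquot of one reference sample in every run to reveal drift.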